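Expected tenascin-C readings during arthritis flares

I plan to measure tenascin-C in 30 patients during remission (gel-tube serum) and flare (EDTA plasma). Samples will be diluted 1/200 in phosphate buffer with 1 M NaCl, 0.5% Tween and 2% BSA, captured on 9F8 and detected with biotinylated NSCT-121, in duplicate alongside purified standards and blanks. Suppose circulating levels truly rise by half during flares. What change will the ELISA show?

My first concern is that tube type tracks disease state exactly, so any serum–plasma difference would look like a flare effect, and purified standards wouldn't reveal it. To erase a 50% rise, plasma would have to read a third lower than serum. To inflate it to a doubling, serum would have to lose a quarter of its tenascin-C.

Could EDTA do that? Roughly 5 mM in the tube becomes about 25 µM after dilution, and it is washed away before the detection antibody and enzyme arrive. A strongly calcium-dependent epitope could still matter, but I have no particular reason to expect one, and both sample types sit in the same calcium-poor diluent.

Could the clot or gel remove enough? Tenascin-C binds fibronectin, so I can imagine some trapping, but it isn't consumed in coagulation. Separator gels mainly take up small hydrophobic compounds, making substantial loss of this large glycoprotein unlikely. The dilution, salt and detergent should also suppress differences in binding partners during capture.

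I therefore expect flare readings about 1.5 times those in remission, provided both fall within the standard curve. Collecting both tube types at a few visits would confirm their equivalence.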